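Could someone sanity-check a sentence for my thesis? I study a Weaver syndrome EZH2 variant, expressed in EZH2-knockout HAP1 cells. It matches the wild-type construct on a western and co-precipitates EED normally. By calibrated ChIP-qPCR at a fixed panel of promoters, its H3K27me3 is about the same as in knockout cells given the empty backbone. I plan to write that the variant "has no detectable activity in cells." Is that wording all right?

Your variant assembles into PRC2, whereas the backbone supplies no protein at all, so equal signals could have different sources. Without EZH2, cells can build up EZH1, and adding back EZH2 reverses that rise even if it is inactive. The backbone signal might come from extra EZH1 while your variant earns the same amount through its own catalysis. Matching the knockout is therefore compatible with partial activity.

Hold the sentence until you have compared it with an active-site-dead rescue. Y731F is suitable once you have checked the isoform numbering. Prepare dead, variant, wild-type and backbone cells together, sort for similar, near-endogenous expression, and confirm that the dead protein also binds its partners. Using the calibrated promoter signal, report 100 × (variant − dead)/(WT − dead) for each independent replicate.

I can't promise that HAP1 behaves this way, as support comes from just one leukemia line and doesn't establish EZH1 as the cause. Probe your lysates for EZH1 and see whether backbone exceeds dead. Even if your variant still scores zero, avoid claiming a broken active site, because defective nucleosome contact can look identical.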